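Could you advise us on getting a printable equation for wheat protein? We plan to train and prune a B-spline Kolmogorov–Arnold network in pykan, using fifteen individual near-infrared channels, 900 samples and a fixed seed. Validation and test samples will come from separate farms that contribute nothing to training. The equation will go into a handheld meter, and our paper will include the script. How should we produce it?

Most people would first worry about unnoticed overfitting, but your independent farms give you a way to detect that.

I would look at the handover from the model you train to the formula you ship. Whenever software picks among similarly fitting functions and then tunes their constants, a difference in the last decimal place can redirect the result. Pykan's symbolic conversion makes such a choice on every edge, which is probably why identical runs can give excellent or unusable equations while the network's R² holds to six decimals. Your meter could receive a poor copy, or your script could fail to regenerate a good one. Individual channels also tend to convert less faithfully than latent scores.

Since the equation is your product, also train with Chebyshev, power or Gaussian radial edges, which make the network a formula from the start, though possibly a longer one. Choose the basis by cross-validation and set the seed before initialising weights. Scale inputs to [−1, 1] using training ranges, clipping and flagging anything outside.

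For the spline version, run about ten seeds. Repeat at least three about six times each, including the worst and the one you intend to publish, and save every equation at once. On validation data, measure accuracy and fidelity, the equation's R² against the network's predictions. Reject fidelity below a provisional 0.5, and choose among the survivors before opening the test set.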